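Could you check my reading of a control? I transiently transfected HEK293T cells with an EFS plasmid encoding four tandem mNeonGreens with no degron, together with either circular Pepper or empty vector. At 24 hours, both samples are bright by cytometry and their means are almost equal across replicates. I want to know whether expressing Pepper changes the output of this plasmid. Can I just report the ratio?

A hasty diagnosis of excessive expression would send you off recloning for nothing. EFS causes trouble when a tDeg reporter must be degraded to stay dark and synthesis apparently outruns its removal. Your protein has no degron, so it should be bright in both samples. Keep EFS, gate the samples identically and check that they are within the detector's range. Divide the Pepper mean by the empty-vector mean for each replicate, then report the average and spread, stating any autofluorescence subtraction. A ratio near one means that Pepper has no detectable effect here.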